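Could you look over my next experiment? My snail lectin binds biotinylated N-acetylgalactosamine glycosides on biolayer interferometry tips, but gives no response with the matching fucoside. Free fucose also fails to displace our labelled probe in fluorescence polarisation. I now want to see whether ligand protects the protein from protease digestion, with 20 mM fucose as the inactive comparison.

First measure free fucose binding by isothermal titration calorimetry, alongside N-acetylgalactosamine and several alternative controls, subtracting sugar-into-buffer heats. A separate pocket enclosing the anomeric hydroxyl would reject your tethered fucoside and leave your probe in place. Fucose could thus bind as strongly as your main ligand despite both negatives.

From each dissociation constant in mM, calculate occupancy as 20/(Kd + 20), and choose a sugar scoring near zero. Recheck flat traces at another temperature, since binding may release little heat. Until then, treat fucose's affinity as unknown.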